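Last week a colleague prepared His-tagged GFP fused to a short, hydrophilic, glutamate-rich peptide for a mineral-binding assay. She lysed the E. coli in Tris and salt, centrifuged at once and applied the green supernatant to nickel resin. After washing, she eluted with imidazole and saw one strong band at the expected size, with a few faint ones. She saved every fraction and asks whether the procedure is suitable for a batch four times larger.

Her procedure is suitable, and she can scale it up. Immediate clarification and loading becomes doubtful when a fusion carries a cationic or amphipathic peptide. Those proteins can be fully soluble yet slip through nickel resin, possibly because their tags are hidden, and give an eluate full of host proteins. That is the setting for an overnight sarkosyl treatment of the crude lysate.

Her peptide is rich in glutamate and hydrophilic, so it is negatively charged at the working pH and belongs to neither group. The strong, nearly clean band fits ordinary capture. Adding detergent and a long warm incubation would cost a day and invite proteolysis with no evident problem to solve.

For the larger batch, she should increase the resin volume in proportion to the cell mass, keep the lysate cold with EDTA-free protease inhibitors, and spin, filter and load promptly. She can wash and elute as before, then dialyze into assay buffer. Running the saved fractions on a gel is the routine check that the resin has enough capacity.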